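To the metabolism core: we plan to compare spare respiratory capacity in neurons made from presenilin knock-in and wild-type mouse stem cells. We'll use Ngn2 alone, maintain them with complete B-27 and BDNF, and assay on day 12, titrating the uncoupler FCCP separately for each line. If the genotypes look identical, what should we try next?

Most people would blame the FCCP dose, but your titration covers that. We'd look at how protected the cells are beforehand, since a fault can go unnoticed while something compensates for it. Certain tuberculosis strains have a broken enzyme yet show ordinary sulfonamide sensitivity, until vitamin B12 represses its substitute.

Here the compensation may come from B-27's antioxidants, so you could discard a useful model as having no phenotype.

In human presenilin-mutant neurons, antioxidant-rich medium can obscure a fall in spare capacity. Reports conflict, and in mouse cells we can only suspect it. Test it by switching both genotypes to 2% B-27 minus antioxidants on day 5 as the primary condition, beside wells in complete supplement. Human cells can need 20 days with Ngn2 alone, or 12 with miR-9/9* and miR-124, so send plates at both ages. If masking is responsible, the gap should open in the withdrawn wells.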